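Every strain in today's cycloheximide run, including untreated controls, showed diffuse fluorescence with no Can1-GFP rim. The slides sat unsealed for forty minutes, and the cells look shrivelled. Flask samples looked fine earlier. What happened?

The slides most likely dried out. Evaporation concentrates the medium, shrinking the cells and eventually killing them, which disrupts the membrane signal and raises diffuse autofluorescence. Shrivelled untreated controls and healthy flask samples both point to the mount, so today's images can't tell you anything about cycloheximide or your strains.

To confirm, mount some untreated culture and look within two minutes. If the rim is back, repeat the run this way:

1. Keep the cultures shaking and make each slide just before imaging. Staggering drug additions by five to ten minutes per strain prevents a queue.
2. Use about 4 µl of cells in their own medium under a 22 mm coverslip, and finish within five minutes.
3. For longer imaging, use a concanavalin A-coated glass-bottomed dish containing medium, with drug where appropriate. A 2% agarose pad sealed with VALAP also works, though crowded cells can run short of oxygen.
4. If samples must wait, hold them on ice with 10 mM each of sodium azide and sodium fluoride to stop trafficking, treating controls identically.

Should a fresh mount also look shrivelled, check for a wrongly diluted wash or mounting buffer, such as a 10× stock used neat, by comparing it with cells taken straight from the flask. If those now look bad too, restart with fresh medium and log-phase cultures.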